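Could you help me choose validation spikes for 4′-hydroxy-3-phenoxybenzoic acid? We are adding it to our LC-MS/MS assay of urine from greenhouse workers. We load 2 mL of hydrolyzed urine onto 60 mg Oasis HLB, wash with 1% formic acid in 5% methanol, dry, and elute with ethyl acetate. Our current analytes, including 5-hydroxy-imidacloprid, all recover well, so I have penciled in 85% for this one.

You would be eluting a phenolic acid from HLB with ethyl acetate after an acidic wash, which can lose nearly all of it. Pencil in about 10% instead. That estimate rests on limited evidence, so measure recovery before choosing spikes.

1. Run the whole panel in pooled urine on HLB and Bond Elut Plexa. For each, prepare blanks, three aliquots spiked before extraction and three spiked afterwards.
2. Calculate recovery as 100 × pre-extraction spike area / post-extraction spike area. Use a labeled analog if the pool contains the metabolite.
3. Expect Plexa to recover the new acid well but possibly lose most of your 5-hydroxy-imidacloprid, a polar neutral. If so, test another eluent. If nothing suits both, favor whichever needs more sensitivity and give the other its own labeled standard.
4. Measure the matrix factor, which is post-extraction spike area / solvent standard area, in dilute and concentrated urines.

Then set spikes using recovery multiplied by matrix factor, and check precision at the lowest level. Simply spiking higher would do nothing for the workers' samples.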